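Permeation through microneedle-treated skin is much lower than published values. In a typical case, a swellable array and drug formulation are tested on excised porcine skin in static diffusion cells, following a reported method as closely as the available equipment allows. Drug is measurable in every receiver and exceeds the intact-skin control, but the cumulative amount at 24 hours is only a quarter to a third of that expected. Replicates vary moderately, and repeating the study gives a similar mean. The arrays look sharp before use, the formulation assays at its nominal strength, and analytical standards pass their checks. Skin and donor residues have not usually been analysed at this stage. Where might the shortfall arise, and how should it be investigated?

Most likely, much of the drug remains in the array or skin. A mass balance is the quickest test: extract the array, donor residue and skin separately, checking recovery with spiked controls.

1. Drug left in the donor or array suggests shallow insertion, poor swelling or binding. Check depth and swollen mass, then standardise force (around 30 N for 30 seconds) or reduce crosslinking. If needles have lifted under a liquid donor, clamp a rigid open grid over the array, on a thin spacer that allows swelling.
2. Drug concentrated in skin suggests a longer diffusion path. Match the published thickness, often 350 to 500 µm.
3. Receiver concentrations above roughly 10% of solubility suggest inadequate sink conditions. Replace more medium or add a solubiliser.
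4. Recovery below about 90% suggests degradation or adsorption. Test spiked receiver fluid over 24 hours.

Before repeating, check sampling corrections, area normalisation and skin temperature (32 °C). If the gap persists, benchmark against the paper's exact formulation.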